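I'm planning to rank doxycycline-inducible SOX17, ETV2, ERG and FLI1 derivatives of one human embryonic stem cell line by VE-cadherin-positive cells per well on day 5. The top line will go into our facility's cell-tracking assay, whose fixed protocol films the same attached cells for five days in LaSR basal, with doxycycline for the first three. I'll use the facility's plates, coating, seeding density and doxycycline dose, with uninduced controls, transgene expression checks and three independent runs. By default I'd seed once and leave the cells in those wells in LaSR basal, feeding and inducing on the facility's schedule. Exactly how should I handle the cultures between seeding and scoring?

What we want is the line that gives the most VE-cadherin-positive cells under the facility's conditions, so we should judge each handling choice by whether it predicts that.

The most plausible way for the ranking to mislead is that continuous culture in basal medium undersells a factor. ETV2 can drive endothelial conversion quite directly, whereas SOX17, for example, might do better with replating or added growth factors. That would matter if we were claiming to rank their intrinsic potential. But the facility films the same attached cells in LaSR basal for five days, so a line that needs replating or supplements would also underperform there. Adding either could make us choose the wrong winner.

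Crowding, detachment and unequal proliferation could also affect the counts. With the same plates, coating, density and feeding, however, those effects belong to the performance we are trying to predict, and positive cells per well captures them. Likewise, a line might lose VE-cadherin after doxycycline withdrawal, but scoring on day 5 after the same three-day pulse includes that loss.

That leaves leaky expression, failed induction or one lucky differentiation. The uninduced controls, transgene checks and three independent runs already address these.

We therefore seed once and keep the cells in their original wells in LaSR basal, giving doxycycline for the first three days and withdrawing it for the last two, with every medium change on the facility's schedule. Uninduced wells get the same changes, and we score on day 5 with no intervening passage, sorting or supplements. There is little risk that this handling will select the wrong line for the assay, so we go ahead as planned.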